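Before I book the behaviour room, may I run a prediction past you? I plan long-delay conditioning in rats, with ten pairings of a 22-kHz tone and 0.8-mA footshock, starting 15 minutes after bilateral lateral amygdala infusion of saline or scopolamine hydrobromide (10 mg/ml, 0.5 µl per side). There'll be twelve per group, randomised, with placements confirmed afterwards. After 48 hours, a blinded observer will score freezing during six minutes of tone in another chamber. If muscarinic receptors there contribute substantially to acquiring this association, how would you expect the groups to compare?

Scopolamine reversibly blocks muscarinic receptors, and your infusion puts 5 µg per side in place just as tone and shock inputs converge on the lateral amygdala. Those receptors normally raise neuronal excitability and support plasticity, so if they contribute substantially here, the same ten pairings should leave a weaker memory.

I do ask myself whether the drug could simply change how much the rats move, which would look like a memory effect when you score freezing. It would need to be acting during the test, though, and a small local dose wears off over hours. You're testing 48 hours later, so both groups will be effectively drug-free. They will also have had the same surgery and infusion procedure, and the different chamber limits freezing to the training context.

I'd therefore expect the scopolamine rats to freeze less than the saline rats across the six minutes of tone. Controls should freeze strongly, especially early on, while the treated group will probably show reduced but still measurable freezing, since ten shocks at 0.8 mA is robust training. Go ahead and book the room.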